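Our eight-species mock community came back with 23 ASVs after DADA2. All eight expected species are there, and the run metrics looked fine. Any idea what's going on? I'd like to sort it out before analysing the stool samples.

Most likely the extras are real differences between 16S copies within each genome, which DADA2 resolves down to one base. That may not explain all 15, so compare every ASV with the supplier's reference sequences, including all operons, and note its abundance.

1. Copy variants match a reference exactly and occur in roughly whole-number ratios within a species, such as 6:1. These need no fix.
2. Untrimmed primers give ASVs differing only at their ends or in length. Remove primers with cutadapt and rerun DADA2.
3. Contamination or cross-talk gives rare, unrelated taxa. Gut organisms point to leakage from your stool samples, so check neighbouring wells and shared indexes. Reagent taxa should show in your blanks and can be flagged with decontam.
4. Leftover chimeras match one species at one end and another at the other, while PCR errors are rare near matches to an abundant ASV. Confirm that chimera removal ran, and filter at about two expected errors per read.

If exact reference matches account for about 99% of reads, go ahead with the stool samples using the same settings. Let the most abundant spurious ASV guide your abundance cutoff, often around 0.1%. If unexplained ASVs still make up several percent, sequence a fresh mock aliquot alongside a blank first.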